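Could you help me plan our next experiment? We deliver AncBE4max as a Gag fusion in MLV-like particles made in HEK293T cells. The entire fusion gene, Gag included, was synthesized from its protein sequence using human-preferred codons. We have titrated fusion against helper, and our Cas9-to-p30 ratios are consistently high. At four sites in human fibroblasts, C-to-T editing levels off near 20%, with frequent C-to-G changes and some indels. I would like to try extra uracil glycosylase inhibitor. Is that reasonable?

Yes, go ahead. Weak editing from these particles can reflect poor loading when the fusion retains the native viral Gag coding sequence, which can restrict production of the whole protein. Your Gag already uses human codons, so that cause is absent. Your byproducts point toward uracil excision: the deaminase makes uracil, but the cell removes it, and repair of the resulting abasic site yields other bases or indels.

1. Make a version that supplies additional uracil glycosylase inhibitor (UGI). Keep the Gag segment, export signals, cleavage site, localization signals and guides unchanged, so that any difference is interpretable.
2. Produce it alongside your current particles, using the same cell passage and harvest schedule. Make at least three independent preparations of each to capture batch variation.
3. Run your usual Cas9 and p30 ELISAs. Adding UGI could alter editor content, and you need those values to match doses.
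4. Treat fibroblasts with a dilution series of each formulation, matched for editor amount. Include untreated cells to establish sequencing background, and record viability.
5. Harvest all samples at the same time and sequence the four targets. Score C-to-T changes, other substitutions and indels separately. At each target cytosine, calculate product purity as C-to-T reads divided by all reads with a substitution there.
6. Compare formulations within each site. More C-to-T editing with fewer byproducts supports uracil excision as a limit. If purity improves but total editing stays low, examine guide loading, cargo release and deaminase activity. If nothing changes, first confirm that the extra UGI was delivered.
7. Check off-target editing before adopting the new version, since protecting uracils can also preserve unwanted edits.

Choose the lowest dose that gives enough clean product, and report the efficiency for that formulation in these fibroblasts.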